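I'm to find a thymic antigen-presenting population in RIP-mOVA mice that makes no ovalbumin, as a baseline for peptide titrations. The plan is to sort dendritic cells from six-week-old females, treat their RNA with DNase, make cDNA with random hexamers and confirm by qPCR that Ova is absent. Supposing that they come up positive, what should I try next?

Before choosing another population, I should ask what a positive would count. I'd be naming a signal after one molecule when the assay responds to more than one. Any such total runs high, especially where the intended contributor is scarce. Chemists meet this when grafting polymer onto cellulose: loose polymer particles get trapped in the product, and the infrared band counts them as grafted.

My wanted contributor is sense Ova RNA, which can be translated. Hexamers would also copy antisense RNA, giving an identical PCR product that no-RT wells wouldn't reveal. I could discard a good baseline population, and a tighter sort wouldn't rescue it.

Switching subsets is no safer. Ordinary qPCR finds Ova in several RIP-mOVA subsets, dendritic cells included, although RIP-OVAhi, with the same promoter, is positive only in mature medullary epithelial cells. Antisense is a plausible explanation, but real expression remains possible.

So my next attempt will use three reverse transcriptions per population: reverse primer for sense RNA, forward primer for antisense, and enzyme without primer for self-priming. I'll use tagged primers if that background is substantial, choose cells with no sense copies above it, and check them by in situ hybridization for sense RNA.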